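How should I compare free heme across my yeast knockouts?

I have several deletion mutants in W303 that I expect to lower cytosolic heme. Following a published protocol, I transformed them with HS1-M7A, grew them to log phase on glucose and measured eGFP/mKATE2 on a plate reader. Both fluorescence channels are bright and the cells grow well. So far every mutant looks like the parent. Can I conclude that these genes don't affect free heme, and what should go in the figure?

You can't conclude that yet, because M7A was probably near empty in the parent. You most likely need HS1.

The advice that M7A sits at 20-50% and HS1 is saturated comes from S288C derivatives, where a transposon partly disables the transcription factor Hap1. W303 has functional Hap1 and much less free heme. Expect M7A below about 5% and HS1 near 70%. Only the latter leaves much room for a decrease.

Here is what I would do.

1. Confirm the HAP1 genotype of the parent and mutants, particularly any that came from crosses.

2. Put HS1 and M7A into separate cultures. HS1 is your candidate for decreases, and M7A is for substantial increases. Any strain with defective Hap1 would use M7A for moderate changes either way.

3. Calibrate each sensor in each strain. Heme-depleted cells give R_empty, and permeabilized, hemin-saturated cells give R_full. With R as eGFP/mKATE2, occupancy is (R − R_empty)/(R_full − R_empty).

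4. Read both sensors in the untreated parent, and keep the one whose room to fall most clearly exceeds replicate noise. Don't skip this. The W303 figures are thinly supported, the preference for HS1 is inferred from baselines, and M7A sometimes starts as high as 40%.

5. If M7A reads a few percent and HS1 is well loaded, regard the parent as normal. Assay total heme separately, since Hap1-defective cells have less total heme despite having more free heme.

6. If occupancy is surprisingly high, check catalase activity. Peroxide mobilizes heme and can add tens of percentage points to M7A.

7. Remeasure the mutants with your chosen sensor. For any time courses, match HAP1 genotypes, because losing Hap1 slows the arrival of new heme in the cytosol and nucleus.

Plot occupancy with the individual replicates. Concentrations would depend on assumed affinity and heme oxidation state.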